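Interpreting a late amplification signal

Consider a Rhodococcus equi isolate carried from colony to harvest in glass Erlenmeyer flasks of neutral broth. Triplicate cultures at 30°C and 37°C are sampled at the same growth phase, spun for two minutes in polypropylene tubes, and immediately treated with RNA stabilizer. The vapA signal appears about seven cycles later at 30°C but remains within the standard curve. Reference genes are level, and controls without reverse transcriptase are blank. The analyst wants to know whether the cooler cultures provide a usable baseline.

A hasty verdict would reject the baseline because a supposedly silent gene has amplified. Repression at 30°C normally leaves a small, measurable amount of vapA transcript, even when no protein can be detected.

A baseline can be inflated when cells are grown in certain lots of plastic, which may raise the transcript by tens of times and reduce the temperature gap to a couple of cycles. Here, all growth took place in glass. The only contact with polypropylene was a short spin followed by immediate stabilization, which is acceptable handling. The cultures can be used as they are.

Take the mean 30°C Cq of each gene as its calibrator. Calculate Q = A^(calibrator Cq − sample Cq), where A is the measured amplification per cycle. Then divide the target's Q by the geometric mean Q of the reference genes. With near-perfect doubling and level references, seven cycles corresponds to about 130-fold, which is the expected order of magnitude. Report the normalized value along with its variation among independent cultures.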